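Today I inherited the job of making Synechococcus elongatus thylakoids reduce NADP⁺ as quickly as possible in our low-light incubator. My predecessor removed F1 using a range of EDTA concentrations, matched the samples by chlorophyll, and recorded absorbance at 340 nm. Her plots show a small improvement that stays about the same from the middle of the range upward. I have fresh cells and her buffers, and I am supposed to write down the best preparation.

I cannot choose from those plots. EDTA pulls phycobilisomes off cyanobacterial membranes as well as F1, so in our incubator better uncoupling is offset by poorer light harvesting. Matching chlorophyll hides this, since phycobilisomes contain none. Putting them back could turn a gain of about a third into roughly a doubling.

I will first purify phycobilisomes from Triton-treated lysate on a sucrose gradient in 0.8 M potassium phosphate, pH 7.0. Next I will give the membranes 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice into buffer with 10 mM MgCl₂.

The step that matters most is the add-back, for controls too. Each milliliter gets 5 µg chlorophyll and phycobilisomes carrying about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 dark minutes at room temperature, I will pellet, resuspend and assay, increasing the antenna dose until activity stops improving.

My target is the rate of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. These amounts come from Synechocystis, so that comparison will tell me whether they transfer.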